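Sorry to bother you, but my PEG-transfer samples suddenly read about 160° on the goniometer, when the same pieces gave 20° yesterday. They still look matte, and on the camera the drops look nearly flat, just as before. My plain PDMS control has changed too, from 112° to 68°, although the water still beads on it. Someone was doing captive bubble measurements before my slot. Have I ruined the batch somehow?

Your batch is almost certainly fine. The software is very likely still in captive bubble mode, so it is reporting the angle on the air side of the contact line. Both readings fit exactly: 180° minus 20° is 160°, and 180° minus 112° is 68°. A real 160° drop would look like a ball, and yours are still flat.

Switch the method back to sessile drop, or reload your own profile. Check that the drop phase is water and the surrounding phase is air, and turn off any inverted image or supplementary angle option, which some programs call the complementary angle. Put the baseline back on the sample surface, then measure a fresh drop on the PDMS control. It should read about 112°, and your samples should return to about 20°.

If the numbers stay reversed, restart the software or ask the previous user what they changed. Meanwhile, you can save images and measure the angle through the water with ImageJ's angle tool.

You needn't discard today's data, provided the baseline and fitted outline were right. Reanalyse the images, or subtract each reading from 180° and note the correction in your records. Running that control was a good move, and doing it first each session will catch leftover settings straight away.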